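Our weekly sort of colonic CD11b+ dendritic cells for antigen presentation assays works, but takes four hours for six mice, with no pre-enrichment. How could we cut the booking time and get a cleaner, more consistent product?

Add a CD11c magnetic enrichment before the sort. Most of your booking goes on running irrelevant cells, and removing them could plausibly bring it down to one or two hours. Block Fc receptors, use the manufacturer's bead amounts and check that your CD11c antibody still stains well alongside the beads. Macrophages will be enriched too, so keep CD64 in the panel.

If you want DCs without beads attached, deplete with biotinylated CD19, CD3, EpCAM, Ly6G and Siglec-F antibodies, although enrichment is usually lower. If debris and dead cells dominate, a Percoll step helps, at some cost in yield.

Sort live CD45+ singlets that are lineage-negative, CD64−, CD11c+, MHCII-high and CD11b+, adding CD26 and CD14 together. In resting colon, the CD103− fraction includes CD14+ CD26− macrophages that lack CD64 and can skew T cell assays. Collect CD26+ cells, both CD14− and CD14+ and separately if possible, since dumping CD14 discards Th17-inducing DCs. Check this split in your own mice, using CD103+ DCs and CD64+ macrophages to set the boundaries.

Titrate the MHCII antibody down, because M5/114 can block presentation to CD4 T cells. Use a 100 µm nozzle at about 20 psi in purity mode, starting near 5,000 events per second and keeping efficiency above 80%. Filter just before loading, keep samples cold and collect into complete medium in serum-coated tubes.

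For consistency, fix the colon region, enzyme lot, digestion time and gating template, and pool mice unless each is a replicate. Reanalyse an aliquot, aiming for 95% purity, and recount live cells before plating.

Before switching, split one preparation and compare sort time, DC recovery and T cell proliferation with and without enrichment.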